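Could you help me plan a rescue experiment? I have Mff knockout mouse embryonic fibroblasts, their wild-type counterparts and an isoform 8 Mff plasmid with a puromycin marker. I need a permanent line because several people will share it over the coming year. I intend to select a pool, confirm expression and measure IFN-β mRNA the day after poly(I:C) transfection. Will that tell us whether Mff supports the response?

It could wrongly tell you that Mff is dispensable. In this background, stable wild-type Mff has failed in at least one line despite being expressed, because heavy S146 phosphorylation blocks its antiviral activity. Next-day sampling can also hide the knockout's deficit. I would proceed as follows.

1. Make an S146A pool alongside yours, since this mutant rescues even when stable. Transfect 1.25 µg of plasmid per well of a six-well plate, wait 24 to 48 h, and select in 2 µg/mL puromycin for about 10 days.
2. Test both pools beside wild-type cells, empty-vector knockouts and knockouts given wild-type Mff transiently, which also rescues.
3. Transfect 1 µg/mL low-molecular-weight poly(I:C) and read IFN-β mRNA at 8 h against unstimulated wells. Look for induction well above the knockout's, heading toward wild type.
4. Blot any failed pool for phosphorylated and total Mff.

Share your wild-type pool if it passes. If only S146A passes, share that, and tell its users that it gives no obvious fission and weakens suppression by oligomycin.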